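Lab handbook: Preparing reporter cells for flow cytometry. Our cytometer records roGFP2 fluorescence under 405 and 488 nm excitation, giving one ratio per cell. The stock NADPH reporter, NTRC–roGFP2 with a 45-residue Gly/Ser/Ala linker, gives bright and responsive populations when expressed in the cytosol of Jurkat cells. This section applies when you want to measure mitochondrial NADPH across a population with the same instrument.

1. Shorten the linker to 30 residues when adding the cytochrome c oxidase subunit 8 presequence. The stock length can prevent mitochondrial accumulation, while the shorter one permits it and retains NADPH sensing.
2. Build the original length with the same presequence, because the supporting evidence is narrow and needs checking in your cells.
3. Image both against a mitochondrial marker, because the cytometer counts stranded cytosolic sensor as signal.
4. Use a version that localizes and responds. Leave stronger presequences and new linker compositions until later, because they are untested remedies.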